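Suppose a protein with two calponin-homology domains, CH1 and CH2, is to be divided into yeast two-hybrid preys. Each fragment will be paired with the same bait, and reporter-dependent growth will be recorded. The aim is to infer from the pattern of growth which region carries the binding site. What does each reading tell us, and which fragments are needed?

Growth reflects both the binding site and everything else in the fusion. Cuts between domains never separate a site from a suppressing element in the same domain, so weak growth need not mean poor binding. Thus βII-spectrin lacking CH1 responds weakly to paralemmin-1, but strongly once the first CH2 helix goes too.

It follows that one cut must fall inside the domain. Though unproven for other pairs, it is cheap: compare whole CH2 with a matched prey starting just after that helix. If only the cut prey is strong, with similar protein levels and no empty-vector growth, map with it. If they match, keep CH2 whole.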